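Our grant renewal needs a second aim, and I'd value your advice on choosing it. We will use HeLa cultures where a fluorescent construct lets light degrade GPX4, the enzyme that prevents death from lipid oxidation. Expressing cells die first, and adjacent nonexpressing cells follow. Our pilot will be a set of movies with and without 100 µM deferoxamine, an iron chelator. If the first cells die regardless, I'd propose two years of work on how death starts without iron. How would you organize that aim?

Strengthen the pilot first, because it could hand you a false premise. In HeLa cells killed this way, 100 µM deferoxamine restrains spread and leaves the initiating cells to die. Yet 100 µM 2,2′-bipyridyl, a chelator that crosses membranes, protects both populations. Not every lab sees the same pattern, so your application should rest on your own comparison.

Put vehicle and each chelator at 100 µM on one plate, all at 0.1% DMSO, with dark duplicates. Record which cells express the construct beforehand, as light also removes its fluorescence. Plot percent death against time for initiators and neighbors separately, and compare the areas under those curves.

If deferoxamine saves your initiators, keep it and drop the proposed premise. If only bipyridyl does, verify that it leaves GPX4 degradation intact. It binds other metals too, so seek supporting rescue with the lipid antioxidant ferrostatin-1 at 3–5 µM, trying addition before the light. If both checks pass, write the aim around how iron contributes to the first deaths.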